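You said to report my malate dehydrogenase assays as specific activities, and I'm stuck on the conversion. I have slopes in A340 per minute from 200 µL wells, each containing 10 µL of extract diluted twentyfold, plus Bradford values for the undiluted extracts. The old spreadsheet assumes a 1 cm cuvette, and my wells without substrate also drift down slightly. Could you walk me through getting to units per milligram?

Subtract the background slope, convert to µmol of NADH per minute, and divide by the milligrams of protein in the well. One unit is 1 µmol per minute.

Suppose your initial linear slope falls by 0.110 per minute and the matching well without substrate falls by 0.010. The corrected rate is 0.100. Slight drift is normal, since extracts contain other enzymes that oxidise NADH.

Divide that by NADH's extinction coefficient, 6.22 per mM per cm, and by the path length, roughly 0.58 cm for 200 µL in a standard flat-bottomed 96-well plate. This gives 0.100 / (6.22 × 0.58) = 0.0277 mM per minute. Since mM equals µmol per mL, multiplying by 0.2 mL gives 0.00554 units.

Your 10 µL of twentyfold dilution contains 0.0005 mL of original extract. With a Bradford value of 2 mg/mL, that is 0.001 mg, so the specific activity is 5.5 U/mg.

For the spreadsheet, use U/mg = 111 × corrected slope / undiluted protein in mg/mL. The dilution is already included. If your reader already corrects readings to 1 cm, use 64.3 instead of 111.

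To get your exact path length in centimetres, divide the blanked A340 of 200 µL of NADH solution in a well by that of the same solution in a 1 cm cuvette.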